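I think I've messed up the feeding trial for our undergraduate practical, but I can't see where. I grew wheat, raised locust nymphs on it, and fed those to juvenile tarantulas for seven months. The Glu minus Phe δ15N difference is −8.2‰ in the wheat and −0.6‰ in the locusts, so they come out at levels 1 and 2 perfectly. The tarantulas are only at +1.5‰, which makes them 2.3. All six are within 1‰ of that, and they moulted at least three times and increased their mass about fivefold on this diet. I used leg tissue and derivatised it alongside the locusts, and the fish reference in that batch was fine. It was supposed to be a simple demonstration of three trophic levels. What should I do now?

I don't think you messed up. Spiders appear to raise Glu minus Phe by only about 1.9‰ over their diet, so the standard equation puts them about 0.75 of a level too low. Your locust step is 7.6‰ and your spider step is 2.1‰, and dividing the latter by 7.6 gives the apparent 0.3 of a level. External digestion and guanine accumulation could contribute, although the mechanism and the variation among spiders are uncertain.

Leftover tissue is a poor explanation, because fivefold growth means about 80% or more is new, and the spiders were already carnivores. The good locust and fish results also argue against failed chemistry.

I would do the following, in this order:

1. Count the spider's step separately: position = 2 + (Glu − Phe + 8.2 − 1.9)/7.6, where 8.2 comes from your wheat. Your tarantulas come out at 3.0.

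2. Compare Glu and Phe separately. If spider Phe is within about 1‰ of locust Phe and Glu has barely risen, that supports low discrimination. If Phe is about 5‰ higher, inspect the peak for coelution and check by GC-MS, since a fish reference won't reveal interference specific to spiders. Cation exchange cleanup or a slower oven ramp is the usual fix.

3. Keep the practical. Have students calculate 2.3, reveal the known diet, and ask which assumption failed before giving them the spider term. Recalculating with your own 2.1‰ gives 3 by definition, so ask how they would test it independently.

4. If you want to publish, check that the locusts you measured represent what was eaten. Run any archived feeders from different dates, using soft tissue without the gut, because spiders discard much of the cuticle. They would need a difference near −6‰ to restore the usual step, which is unlikely.

5. Prepare two or three spiders afresh in that same batch. If they repeat, report about 2.1‰ as the discrimination factor for this species, tissue and diet, with uncertainty from both spiders and locusts. A controlled result like this is worth writing up.

6. If you need a textbook third level, try mantis nymphs on the same locusts, piloting a few first. Freeze some wheat and feeders from every cohort as you go.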